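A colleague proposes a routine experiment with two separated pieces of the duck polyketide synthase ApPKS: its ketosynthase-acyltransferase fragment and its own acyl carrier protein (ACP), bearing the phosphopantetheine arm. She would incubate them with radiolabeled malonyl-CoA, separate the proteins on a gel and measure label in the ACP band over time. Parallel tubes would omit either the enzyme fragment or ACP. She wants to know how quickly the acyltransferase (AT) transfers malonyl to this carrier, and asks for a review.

Go ahead with the duck ACP as proposed. The difficulty with separated ApPKS domains arises when the readout is condensation: the native carrier gives no detectable product, while *E. coli* ACP does give product. A first condensation assay on a split synthase therefore calls for both carriers. Her measurement ends at loading, and the ApPKS AT does load its own detached ACP. Whatever accounts for the missing condensation product lies beyond the step she is measuring.

The standard procedure is sufficient:

1. Determine the concentrations of the enzyme fragment and the arm-bearing ACP. Keep ACP in large excess over enzyme, so that the early part of the reaction can be sampled.
2. Equilibrate the proteins in buffer at a fixed temperature, and start the reaction with labeled malonyl-CoA of known specific activity.
3. Treat the two planned controls identically. The tube without AT measures any self-loading by the carrier. The tube without ACP shows label on the enzyme and any background at the carrier's gel position.
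4. Withdraw equal aliquots at several early times and quench them in nonreducing SDS sample buffer. Avoid boiling and added thiols, which can strip the thioester-linked label.
5. Separate the proteins, dry the gel and image it alongside known amounts of radioactivity, staying within the detector's linear range.
6. Correct for gel background, then subtract the no-AT signal at each time. Divide the remaining radioactivity in the ACP band by the specific activity to obtain the amount of malonyl-ACP.
7. Fit the initial linear portion against time and divide the slope by the amount of enzyme in each aliquot. Repeat with independently assembled reactions, and report the result as a transfer rate at the stated substrate concentrations.

The native carrier is the very substrate she wants to learn about, and her controls suit that question. The experiment is approved as designed.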